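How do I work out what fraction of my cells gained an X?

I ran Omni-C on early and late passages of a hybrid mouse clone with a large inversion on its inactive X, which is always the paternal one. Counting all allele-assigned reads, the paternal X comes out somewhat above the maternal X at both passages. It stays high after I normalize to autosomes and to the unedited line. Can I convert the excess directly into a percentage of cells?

Don't convert it yet, because there may be no gain. Your totals include cis pairs (both ends on one chromosome), which can make the inactive X look a tenth or a fifth more abundant than it is. Neither normalization protects you: the autosomes don't share the effect, and an inversion clone can have more of it than the unedited line.

Recount each passage using **only trans pairs**, meaning those between different chromosomes. Deduplicate, require MAPQ ≥ 30 for both mates, and drop paternal X–maternal X pairs. Make sure your pipeline doesn't copy an allele call from one mate to the other. Plot paternal/maternal counts per autosome, remove obvious outliers, and pool the remaining counts into a baseline ratio. Divide the X's paternal/maternal ratio by that baseline.

If the X now falls among the normalized autosomes, your excess was probably a contact artifact. If it stays high, test for a gain with X-paint FISH. This approach has only modest support, from DNase Hi-C, and may miss a small subpopulation, so check genomic DNA too if you saved any.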